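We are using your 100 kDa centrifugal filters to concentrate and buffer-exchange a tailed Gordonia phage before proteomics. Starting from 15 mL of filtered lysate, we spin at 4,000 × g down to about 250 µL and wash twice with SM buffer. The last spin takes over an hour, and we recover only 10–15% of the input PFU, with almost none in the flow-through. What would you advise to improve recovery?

The phage is most likely being lost on the membrane, packed into a layer of debris during those long spins. The slow final spin and nearly empty flow-through both fit. I'd spin more gently, stop at a larger volume and rinse the membrane afterwards.

Clarify the lysate at 10,000 × g for 15 minutes before filtering, and treat it with DNase I and RNase A at about 5 µg/mL for 30 minutes to reduce viscosity. Prerinse the device with SM, then spin at 1,500 to 2,000 × g in 5 to 10 minute intervals, mixing gently between them. Stay above 1 mL throughout, and split the lysate between two devices if flow slows. After collecting the concentrate, soak the membrane in 0.5 to 1 mL of SM for an hour or overnight at 4°C, pipette gently over it and recover the rinse. Use gelatin-free SM and avoid blocking with BSA or Tween, which interfere with mass spectrometry.

On that run, titre the input, each retentate and the rinse separately. Plenty of PFU in the rinse confirms membrane loss. If PFU are missing but DNase-resistant genomes remain in the concentrate by qPCR, suspect tail damage or aggregation, both of which the gentler settings should reduce. If the drop comes only with washing, add 1 to 2 mM CaCl2 to the SM, as some actinobacteriophages need it for stability.

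Should recovery stay below about half, precipitate overnight with 10% PEG 8000 and 1 M NaCl, then band on CsCl and dialyse, taking care to remove the PEG. This also gives a cleaner sample, since a 100 kDa membrane retains vesicles and large host proteins. Pelleting at about 25,000 × g for two hours and resuspending overnight is a simpler alternative.

Your existing concentrate may still be usable, because inactive particles retain their proteins. Around 10^10 to 10^11 particles is usually enough, so check some by SDS-PAGE before discarding it.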